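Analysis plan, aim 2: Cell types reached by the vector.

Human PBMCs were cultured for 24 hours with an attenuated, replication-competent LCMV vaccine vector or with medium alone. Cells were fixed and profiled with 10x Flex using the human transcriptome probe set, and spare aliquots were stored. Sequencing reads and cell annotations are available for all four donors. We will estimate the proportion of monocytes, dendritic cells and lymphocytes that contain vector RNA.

We will design custom probes against the vector genes and run the stored aliquots with them. A repeat like this is usually unnecessary for 10x 5′ libraries, where oligo-dT captures LCMV RNA despite its missing poly(A) tail and realignment recovers the signal. Our libraries, however, were made with Flex, which reads out ligated probes, and the human set has none for LCMV. Extending the reference would therefore recover nothing. From the new run, we will report positive cells over total cells by donor and type, with mocks controlling for probe specificity.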